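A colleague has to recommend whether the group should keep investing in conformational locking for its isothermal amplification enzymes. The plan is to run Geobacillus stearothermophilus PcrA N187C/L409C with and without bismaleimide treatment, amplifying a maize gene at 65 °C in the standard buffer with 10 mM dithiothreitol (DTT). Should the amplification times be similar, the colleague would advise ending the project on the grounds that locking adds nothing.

This plan could end the project because both samples are locked. The two cysteines spontaneously form a disulfide that holds the helicase active, and untreated enzyme still drives amplification in 10 mM DTT. Inhibition requires more than about 50 mM, which largely spares crosslinked enzyme.

Regard the untreated sample as at least partly locked. Test both samples, from one preparation and at the same limiting concentration, in 0, 10, 50 and 100 mM fresh DTT. Base the funding recommendation on the dose that most inhibits untreated enzyme while preserving crosslinked activity.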